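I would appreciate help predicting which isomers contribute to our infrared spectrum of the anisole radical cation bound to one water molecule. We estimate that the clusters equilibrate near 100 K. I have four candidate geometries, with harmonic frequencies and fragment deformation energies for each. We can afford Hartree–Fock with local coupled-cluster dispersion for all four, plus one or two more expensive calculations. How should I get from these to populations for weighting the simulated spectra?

Most people would first take both the reference energy and the dispersion from the restricted determinant that this scheme, HFLD, uses for correlation. Yet only dispersion needs that determinant. For aromatic radical cations with water, restricted reference energies tend to add several tenths of a kcal/mol of error. At 100 K, a relative error of 0.5 kcal/mol changes a population ratio about twelvefold.

1. Run unrestricted Hartree–Fock (UHF) on each isomer and its fragments, keeping the complex's geometry and full basis. Calculate ΔE_UHF = E_UHF(complex) − E_UHF(cation) − E_UHF(water). This is the key choice. Keep it even if MP2 favors restricted orbitals, because that preference does not transfer.

2. Obtain dispersion with quasi-restricted orbitals (QROs), and form ΔE_int = ΔE_UHF + E_disp.

3. Use TightPNO with TCutPNO = 10⁻⁸, and extrapolate from aug-cc-pVTZ and aug-cc-pVQZ. Check that virtual orbital localization succeeds with these diffuse bases, and do not extrapolate the pair natural orbital space. Cheaper settings can roughly triple errors in the gaps between binding motifs.

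4. Inspect ⟨S²⟩ for every complex and cation fragment. If it is well above 0.75, also compute QRO and restricted open-shell totals, since UHF may then be the worst choice. Treat an excess of 0.2 as an uncalibrated warning.

5. Check the two lowest isomers with DLPNO-CCSD(T). The UHF advantage rests on limited evidence, and its cause is unsettled. If local energy decomposition reveals a large nondispersive correlation term, as in hemibonding, use the full method for all four. HFLD can then underbind by several kcal/mol with any reference.

6. Add deformation, zero-point and thermal contributions, including entropy, to obtain relative free energies. Weight each spectrum by exp(−ΔG/RT), normalized over the isomers. Shift the gaps by a few tenths of a kcal/mol to see whether your assignment survives.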